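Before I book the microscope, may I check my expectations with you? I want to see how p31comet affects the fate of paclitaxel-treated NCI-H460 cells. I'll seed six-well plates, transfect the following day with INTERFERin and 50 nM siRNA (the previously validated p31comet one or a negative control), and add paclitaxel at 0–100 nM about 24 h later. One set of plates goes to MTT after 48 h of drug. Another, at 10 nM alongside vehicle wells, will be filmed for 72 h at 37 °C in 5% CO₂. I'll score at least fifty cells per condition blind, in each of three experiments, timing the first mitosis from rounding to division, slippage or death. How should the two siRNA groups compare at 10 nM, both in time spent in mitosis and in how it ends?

The prediction follows from the role of p31comet, which helps silence the spindle assembly checkpoint by opposing active MAD2 and promoting disassembly of the mitotic checkpoint complex. At 10 nM, paclitaxel generally perturbs the spindle enough to delay mitosis while still letting many cells exit. This leaves room for a silencing defect to show.

If the groups misleadingly looked alike despite healthy controls, the likeliest unseen cause would be incomplete depletion when the drug was added, since neither vehicle nor control siRNA reports protein levels. To erase the effect, however, most scored cells would need to reach mitosis with nearly normal p31comet. A validated siRNA at 50 nM usually gives substantial depletion by 24 hours, and first mitoses will occur roughly 24–48 hours after transfection, while knockdown is deepening. The earliest cells may respond less, but wholesale masking is unlikely. A parallel blot at drug addition would document this.

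Imaging stress could also prolong mitosis and favour death, but gentle transmitted-light filming with temperature and CO₂ control should contribute little, and the vehicle wells would reveal a substantial problem.

The p31comet-depleted cells should therefore remain in mitosis markedly longer, probably by hours, and a larger share should die there, because delayed exit gives apoptotic signals time to accumulate. Control-siRNA cells should show a shorter delay and more often divide, frequently abnormally, with some slippage or later death. Depletion should reduce the total fraction escaping mitosis alive, although the exact proportions must be measured. The microscope can be booked on the present plan.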